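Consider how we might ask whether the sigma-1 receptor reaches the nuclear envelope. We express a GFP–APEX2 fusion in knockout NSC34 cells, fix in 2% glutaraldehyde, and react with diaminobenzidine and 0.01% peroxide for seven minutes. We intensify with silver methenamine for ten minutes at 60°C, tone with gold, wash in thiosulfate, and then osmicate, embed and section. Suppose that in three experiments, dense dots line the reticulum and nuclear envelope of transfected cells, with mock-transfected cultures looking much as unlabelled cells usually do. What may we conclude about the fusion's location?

My first question is whether the dots could form without the tag. Endogenous peroxidases can oxidise diaminobenzidine, and hot silver methenamine can deposit metal on reactive sites in glutaraldehyde-fixed material. To explain this result, though, that background would have to outline the reticulum and envelope in transfected cells while sparing mock cultures put through the same chemistry, three times over. Endogenous activity and spontaneous deposition should affect both, so the unlabelled appearance of the mocks makes them an unlikely explanation.

Next I ask whether product made in the reticulum could have drifted to the envelope. Oxidised diaminobenzidine polymerises locally, and a seven-minute reaction in well-crosslinked cells should limit spread to roughly tens of nanometres. That, together with particle growth during intensification, could blur which face of a membrane carries the tag. It would not plausibly trace the nuclear perimeter from a distant source. The envelope is also continuous with the reticulum, so a membrane protein has a straightforward route there.

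I would conclude that the fusion resides in the endoplasmic reticulum and reaches the nuclear envelope in these cells. The finding applies to the expressed, tagged receptor, so extending it to native receptor at normal abundance would need separate support. I would assign it specifically to the inner or outer nuclear membrane only where the sections clearly resolve both membranes and the deposits beside them.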